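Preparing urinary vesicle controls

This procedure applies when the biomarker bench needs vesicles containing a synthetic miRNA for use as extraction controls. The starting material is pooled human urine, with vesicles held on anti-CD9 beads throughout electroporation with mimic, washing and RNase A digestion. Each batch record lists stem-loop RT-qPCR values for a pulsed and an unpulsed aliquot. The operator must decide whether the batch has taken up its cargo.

The capture beads themselves bind mimic, retaining enough after washing and digestion to obscure uptake.

1. Treat both aliquots with poly(A) carrier RNA, 25 µg/mL for 5 minutes, to cover binding sites.
2. Introduce mimic afterwards, because bound mimic is difficult to remove.
3. Try 3 kV/cm beside 1 kV/cm and no pulse, as stronger fields can improve loading. Set voltage to field times gap.
4. Include an unpulsed aliquot without carrier, because these conditions are unvalidated for urine. It should show more mimic than its blocked counterpart.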